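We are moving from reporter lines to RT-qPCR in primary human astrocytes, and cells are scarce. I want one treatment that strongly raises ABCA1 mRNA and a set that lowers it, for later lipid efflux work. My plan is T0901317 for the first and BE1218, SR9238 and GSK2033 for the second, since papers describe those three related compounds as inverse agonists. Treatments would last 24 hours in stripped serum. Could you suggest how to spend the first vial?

Spend it on measuring which way each ligand moves ABCA1, and assign the groups afterwards. Neither the published label nor chemical kinship fixes that direction, because close analogues favour different receptor-coregulator complexes. BE1218 can partially activate an ABCA1 reporter in astrocytoma cells while GSK2033 and SR9238 suppress it. That rests on limited tumour-line evidence and conflicts with earlier reports, so primary cells need their own test.

1. Run a concentration series of each ligand in the medium and for the time you will use later. Begin at or below 1 µM, match the solvent across wells, and include vehicle and enough T0901317 concentrations to define its maximum.

2. Normalise ABCA1 to stable reference genes and convert to linear relative expression. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). This signed score is what decides the groups.

3. Treat a plateau near 100 as full agonism, a lower positive plateau as partial agonism, and negative values as suppression. Assign each compound by its score at your working concentration, and do not rank differences within replicate error. If BE1218 is positive, it leaves the lowering set.

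4. Corroborate without using cells by measuring SRC1 recruitment to both LXR isoforms by TR-FRET. LXRβ potency is the better guide to ABCA1 potency, but take the size of the effect from qPCR. Corepressor assays alone can mislead, since SR9238 displaces corepressors as agonists do.

5. Retest non-recruiters against an agonist such as 3 µM 24-hydroxycholesterol, to distinguish antagonists from inactive compounds.

6. Check viability in parallel wells, and confirm the assignments in another donor when you can.

A fall below vehicle does not prove inverse agonism, since the compound may be opposing endogenous sterols. Before crediting later efflux changes to LXR, also allow for PXR activation by T0901317 and the reported PXR, FXR and RXR activity of GSK2033.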